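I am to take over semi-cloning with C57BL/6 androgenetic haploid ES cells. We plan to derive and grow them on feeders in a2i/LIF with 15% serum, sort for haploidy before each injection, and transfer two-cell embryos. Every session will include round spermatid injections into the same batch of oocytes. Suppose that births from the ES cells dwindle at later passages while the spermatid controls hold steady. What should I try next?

Most people would blame the injections or the recipients, but steady controls would clear both.

What stands out is that the cells never leave their derivation medium. Something useful for a short establishment period can exact a cumulative cost afterward, so good early performance says little about months of exposure. For these cells, the cost is a gradual loss of paternal methylation at the H19 and IG differentially methylated regions, probably caused by serum. If I merely injected more oocytes, I would be spending mice on deteriorating donors.

I would bisulfite sequence both regions and replace depleted lines, since I cannot count on a new medium to restore an erased imprint. Fresh zona-free blastocysts would go onto feeders with 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, and those three would stay throughout. I would still begin in 15% serum, as serum-free outgrowths fail to passage. After one or two passages, though, I would move the cells to serum-free N2B27 for good, and check both regions early and late before injecting again.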